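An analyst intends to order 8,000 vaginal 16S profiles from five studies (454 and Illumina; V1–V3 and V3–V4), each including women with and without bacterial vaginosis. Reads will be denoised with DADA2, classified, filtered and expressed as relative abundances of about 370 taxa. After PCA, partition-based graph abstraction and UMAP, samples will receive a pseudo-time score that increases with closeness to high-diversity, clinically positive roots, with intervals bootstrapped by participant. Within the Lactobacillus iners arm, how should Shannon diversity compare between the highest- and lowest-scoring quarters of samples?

Shannon diversity should be clearly higher in the highest-scoring quarter. Low-scoring samples will be dominated by L. iners, with values roughly below 1, whereas high-scoring samples will contain less L. iners and a more even mixture of Gardnerella, Prevotella, Fannyhessea and other anaerobes.

This follows from the ordering. The roots are diverse communities, and a sample moves towards them as its dominant Lactobacillus gives way to many other taxa, increasing both richness and evenness. The trend is therefore partly built into the score and is not independent evidence of progression over time.

Platform and primer differences could shift the abundances of individual taxa and group some samples by study. To create or reverse this contrast, however, they would have to rival the change from near-total dominance by one species to a mixed community. Both amplified regions detect that change, and every study includes women with and without bacterial vaginosis, so each spans the gradient. Study effects should add scatter while leaving the highest-scoring quarter substantially more diverse.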